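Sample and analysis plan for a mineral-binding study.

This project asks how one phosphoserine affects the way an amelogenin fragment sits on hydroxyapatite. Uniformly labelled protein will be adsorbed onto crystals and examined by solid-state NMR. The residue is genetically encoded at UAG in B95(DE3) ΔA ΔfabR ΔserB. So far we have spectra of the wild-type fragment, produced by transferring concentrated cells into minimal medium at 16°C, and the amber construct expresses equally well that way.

Produce the phosphorylated fragment by warm expression in cells grown from low density in complete isotope medium. Matching the wild-type yield offers no assurance, because this RF1-free host can decode UAG with near-cognate tRNAs. Concentrated cultures may leave only about a tenth of the chains phosphorylated, so the two mineral samples could look misleadingly alike.

1. Make a hundredfold dilution of a non-inducing overnight culture into Celtone complete, and shake at 37°C and 200 rpm.
2. Start expression with 1 mM IPTG at OD600 0.6–0.8. The default temperature is 37°C.
3. Establish temperature and harvest time without isotopes, covering 25, 30 and 37°C, since performance at this site is unknown.
4. Score purified protein by Phos-tag against wild type, as the retarded band's share of the two bands. Prioritise this score over quantity.
5. Obtain the production volume by dividing the phosphoprotein required by the product of yield per litre, score and downstream recovery.
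6. Before adsorption, repeat the gel and confirm the mass. Allow for a residual 10–20% without phosphate, and attempt ion exchange if that would obscure the comparison.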